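A few cells in the choroid plexus, inside the brain's ventricles, light up when the mouse line Ucp1-CreERT2 is crossed to a fluorescent reporter. The line is used to delete genes in brown fat, and routine tests of selected organs miss this second site altogether.

Listeria typing has a similar blind spot. A PCR pattern taken to mean one serotype also occurs in some strains of others, and only independent evidence, such as serology, separates them. Both tests seem exclusive until the survey widens.

Users should bear this in mind with proposals like the following.

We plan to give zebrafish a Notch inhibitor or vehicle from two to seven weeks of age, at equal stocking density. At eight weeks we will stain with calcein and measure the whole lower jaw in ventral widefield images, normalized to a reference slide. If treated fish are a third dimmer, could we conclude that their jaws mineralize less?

That inference equates a label with one tissue, so any other labelled tissue lends it its own drug response. The second site here is the skin's breeding tubercles, and anatomy must supply the independent evidence. Notch inhibition during development reduces tubercles, which could mimic or exaggerate a bone defect. You could conclude only that the region is dimmer.

Calcein stains the dead, keratinized caps of these tubercles. Their share of jaw fluorescence is unknown and unsteady, as it disappears within a day of shedding and returns 7–14 days later. Book confocal time, include a reflection channel to find the surface, and mask the epidermis in every stack before projecting. A true bone deficit should survive masking, and we recommend confirming it by micro-CT or histology.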